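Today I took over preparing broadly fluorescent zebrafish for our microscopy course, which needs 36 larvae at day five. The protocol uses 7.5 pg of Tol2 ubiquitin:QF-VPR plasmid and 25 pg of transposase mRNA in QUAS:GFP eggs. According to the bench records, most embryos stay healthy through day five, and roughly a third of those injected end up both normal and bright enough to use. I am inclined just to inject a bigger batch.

Yields like this arise because delivery varies and Tol2 integrates mosaically, leaving some healthy fish dim. I would distrust scaling up if the driver were ubiquitous Gal4-VPR, whose sustained expression can kill nearly everything by day five. Ours has the much better tolerated QF DNA-binding domain, and the records already cover survival and brightness at my dose and endpoint.

I will keep the protocol. Dividing 36 by one third gives 108 eggs, so I will inject about 135 and pick the healthy, bright larvae before class.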